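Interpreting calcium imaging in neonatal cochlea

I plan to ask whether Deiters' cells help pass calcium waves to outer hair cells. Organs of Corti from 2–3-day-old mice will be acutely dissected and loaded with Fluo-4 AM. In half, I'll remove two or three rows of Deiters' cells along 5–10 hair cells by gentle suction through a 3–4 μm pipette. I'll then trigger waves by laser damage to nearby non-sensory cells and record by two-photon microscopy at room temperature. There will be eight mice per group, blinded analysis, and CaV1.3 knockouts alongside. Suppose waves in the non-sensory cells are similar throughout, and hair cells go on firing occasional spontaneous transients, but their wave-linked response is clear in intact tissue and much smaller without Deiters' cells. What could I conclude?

The obvious reading is that Deiters' cells help pass the wave's signal to outer hair cells. The waves themselves are similar in both groups, so the smaller response points to a failure of transmission between the non-sensory tissue and the hair cells.

What could undo this is injury from the suction. Deiters' cells sit directly against outer hair cells, and a hair cell damaged during their removal might stop responding whether or not it had lost a relay. For that to explain your result, the damage would have to suppress most of the wave-linked response across eight animals while leaving the same cells able to generate their own transients.

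That is unlikely. At this age, spontaneous transients reflect calcium action potentials, which need an intact membrane, a workable resting potential, functioning CaV1.3 channels and calcium clearance. Badly injured cells would tend to lose their dye, stay persistently bright or fall silent. Yours keep firing, which shows both that they remain excitable and that you can still detect their signals. Gentle, local suction through a fine pipette also fits with their being spared. An injury that selectively disabled their response to waves is conceivable, but nothing here suggests one.

The knockouts address a further question. If their non-sensory waves persist while hair cell responses disappear, that would indicate that the hair cell signal depends on CaV1.3. Removal alone does not identify the messenger, although ATP release from Deiters' cells is a reasonable candidate, and the small remaining response could reflect diffusion from more distant cells.

The straightforward reading therefore holds. In this neonatal preparation, Deiters' cells are needed for most of the outer hair cell response to evoked calcium waves, supporting their role as a relay.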